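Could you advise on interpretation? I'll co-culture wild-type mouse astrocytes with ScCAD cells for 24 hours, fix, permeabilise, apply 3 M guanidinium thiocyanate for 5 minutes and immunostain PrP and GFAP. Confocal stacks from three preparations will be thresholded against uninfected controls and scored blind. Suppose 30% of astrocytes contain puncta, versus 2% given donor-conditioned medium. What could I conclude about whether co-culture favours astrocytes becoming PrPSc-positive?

The contrast is fifteenfold, or 28 percentage points, so an artefact would have to account for most positive astrocytes to overturn it.

One possibility is that puncta form from the astrocytes' own PrP after seeding, instead of arriving intact. A visible punctum probably requires tens to hundreds of molecules or more. Some conversion can occur within hours, but substantial accumulation generally takes days, so transfer probably dominates at 24 hours. Either route, however, makes an astrocyte PrPSc-positive, so origin does not alter this comparison.

Another is that donor material lying on an astrocyte is scored as internal. Confocal axial resolution is roughly 0.7 µm, against a cell body several micrometres thick. Thin margins will be ambiguous, but misassignment of nearly all positives is unlikely when stacks are scored within the GFAP-defined body.

Finally, living donors supply aggregates continuously at close range, whereas conditioned medium provides one dilute dose. That could be part of why co-culture works, and it limits only claims about mechanism.

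The result would support the conclusion that co-culture strongly favours astrocytes becoming PrPSc-positive within 24 hours, compared with donor-conditioned medium. It would not by itself establish a requirement for contact, a particular transfer route or sustained infection.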